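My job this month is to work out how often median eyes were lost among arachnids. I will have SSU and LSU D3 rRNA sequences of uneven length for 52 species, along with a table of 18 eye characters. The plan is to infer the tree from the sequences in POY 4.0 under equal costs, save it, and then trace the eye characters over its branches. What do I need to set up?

Seeing rRNA and anatomy in one POY project makes me pause. When both enter a direct optimization search, swapping the morphological matrix can alter the implied alignment and remove a clade of whole orders. For that kind of search, I would fix the sites aligned by secondary structure and leave only the ambiguous regions free.

But where do my eye characters come in? They arrive after the tree is saved. They contribute nothing to the cost being minimized, so I could rescore all 18 without moving a nucleotide or a branch.

Do the sequences alone call for constraints? With equal costs and no morphology, constrained and unconstrained searches give largely the same relationships among chelicerate orders. The ordinary search is therefore a reasonable choice.

I will run unconstrained direct optimization on the two genes and keep the shortest trees. Then I will reconstruct the eye characters on those fixed topologies by parsimony and count the losses, giving a range where reconstructions tie. The plan goes ahead as written.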